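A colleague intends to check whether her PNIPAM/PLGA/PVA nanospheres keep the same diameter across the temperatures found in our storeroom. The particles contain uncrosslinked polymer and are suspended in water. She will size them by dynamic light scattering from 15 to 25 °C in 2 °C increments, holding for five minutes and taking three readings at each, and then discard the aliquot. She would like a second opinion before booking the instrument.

The programme tops out at 25 °C, well short of PNIPAM's collapse near 32 °C. That settles the main question about using steps with this material.

Steps and holds cause trouble when they carry uncrosslinked PNIPAM through its transition. A slow crossing leaves larger hot particles than a fast one, and in magnetite-loaded blends it can conceal nearly all the shrinkage. Someone measuring that response would need a direct jump at a reported rate, with a separate stepped run to find the transition. Her sample never makes the crossing, so the pauses have no such effect. A jump to 60 °C would tell her nothing about the storeroom.

She should use the same concentration throughout, let the software apply the viscosity of water at each temperature, and say whether she is quoting intensity or volume distributions. She can then compare the differences between temperatures with the scatter among her repeat readings, as she normally would.

The plan fits its purpose, and I recommend running it as written.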